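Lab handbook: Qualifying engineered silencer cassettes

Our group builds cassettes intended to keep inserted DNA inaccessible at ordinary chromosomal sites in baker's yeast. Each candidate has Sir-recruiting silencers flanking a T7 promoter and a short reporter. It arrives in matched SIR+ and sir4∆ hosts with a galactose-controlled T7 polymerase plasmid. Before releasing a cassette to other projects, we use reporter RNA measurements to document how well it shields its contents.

The most important variable is the duration of polymerase exposure. Sir chromatin gradually lets T7 transcription through, so routine propagation in galactose could make an excellent cassette appear almost useless.

1. Exclude galactose from all plates and starters, so that escape cannot begin before the measurement.
2. Inoculate three separate overnights per host at 30°C in selective synthetic medium containing 2% raffinose. Avoid glucose, which slows subsequent induction.
3. Include hosts without polymerase, because unsilenced DNA can yield background RNA on its own.
4. Reset cultures to OD600 0.15 in raffinose medium. When they reach 0.7, remove an aliquot to define the baseline.
5. Add one volume of prewarmed 20% galactose to nine volumes of culture. This gives exposure a known start.
6. Take aliquots after 0.5, 1, 2, 4 and 8 hours to capture both the initial block and later leakage. Maintain OD600 at 0.7–0.8 with warm galactose medium so that growth phase stays constant.
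7. Immediately spin and snap-freeze separate RNA and protein pellets, then keep them at −80°C to preserve each time point.
8. Reverse-transcribe total RNA with random primers for qPCR. T7 transcripts seem only partly polyadenylated, and they give no useful protein readout.
9. Immunoblot for polymerase in both hosts throughout the series, since unequal amounts would distort the comparison.
10. Calculate protection as (reporter/control in sir4∆) ÷ (reporter/control in SIR+). Find the detection limit with diluted sir4∆ RNA, and record a lower bound whenever SIR+ falls beneath it.
11. Enter the ratio and its induction time on the cassette record. Use two hours unless the pilot shows that another time better combines strong mutant expression with near-baseline SIR+ expression.

This schedule rests on evidence from HMR with multicopy polymerase expression, so pilot every new design. A high score does not distinguish blocked binding from inhibition afterward, nor does it guarantee silencing of promoters driven by activators such as Gal4.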